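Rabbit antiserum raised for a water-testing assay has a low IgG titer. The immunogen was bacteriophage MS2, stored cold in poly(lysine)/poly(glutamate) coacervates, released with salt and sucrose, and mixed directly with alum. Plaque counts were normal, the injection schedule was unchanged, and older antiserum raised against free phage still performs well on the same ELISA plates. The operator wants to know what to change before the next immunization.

Suspect the carried-over polypeptides before blaming the rabbits. Normal plaque counts do not clear the immunogen, because polymers may conceal epitopes or crowd phage off alum while leaving it infectious. Do not add poly(lysine) as a booster. Use free phage, or try removing the polymers before adding alum and confirm this untested remedy by IgG titer. The explanation is unproven for phage, so compare released and free particles in the same vehicle for antibody binding and alum adsorption, including an alum-free blank to account for sedimenting droplets.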